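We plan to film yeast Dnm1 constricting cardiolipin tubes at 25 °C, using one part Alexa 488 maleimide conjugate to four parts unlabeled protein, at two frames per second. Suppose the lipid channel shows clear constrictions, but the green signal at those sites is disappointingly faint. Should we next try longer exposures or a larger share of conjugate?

Your two channels report on different populations: any molecule can squeeze the tube, but only modified ones shine. When intact molecules can do a job for damaged ones, a mixture keeps working even if its visible members take little part.

Unlabeled Dnm1 could therefore be making constrictions that largely exclude the conjugate. Longer exposures would still underestimate the protein there, and a larger share might weaken constriction.

For Dnm1 this is only a suspicion. In its human relative Drp1, Alexa 488 maleimide can essentially abolish lipid-stimulated GTPase activity, although labs' experiences with probes are mixed.

So next, test the conjugate with no unlabeled protein present. Measure GTP hydrolysis with and without cardiolipin liposomes, beside wild type, and reject it if lipid stimulates only the wild type. Also leave it on tubes for ten minutes, wash, and look for binding. If it fails, put alternatives through both tests. With Drp1, BODIPY-FL iodoacetamide can preserve stimulation but may cause aggregation, and a C-terminal mEGFP fusion, though impaired, can work mixed 1:1 with unlabeled protein. Compare those two on Dnm1.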